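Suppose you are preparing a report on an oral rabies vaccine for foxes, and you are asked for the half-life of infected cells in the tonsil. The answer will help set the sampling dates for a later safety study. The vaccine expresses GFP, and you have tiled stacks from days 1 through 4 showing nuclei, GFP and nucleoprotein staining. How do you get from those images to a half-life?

Your answer depends most on which cells enter the curve. On day 1, green cells and nucleoprotein-positive cells are the same population. From day 2, nucleoprotein builds up, yet some cells full of it have no detectable GFP. Fit the green cells, or the double positives, and you mistake disappearing fluorescence for disappearing cells. Your half-life comes out too short, and the safety study may stop too soon.

So search the nucleoprotein channel, and count nucleated cells whose cytoplasmic staining exceeds unvaccinated and secondary-only controls. Confirm inclusions and set debris aside. Divide by all the volume surveyed, empty regions included. Only then note which cells are green. The size of the gap is not established, so measure it for each day.

Now fit the natural logarithm of each animal's density against time over the declining phase. If the decline is roughly exponential with slope −k, the half-life is ln(2)/k. If nothing declines, these data support no half-life. And remember that you are timing the loss of antigen-positive cells. Whether they still make virus takes another test.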